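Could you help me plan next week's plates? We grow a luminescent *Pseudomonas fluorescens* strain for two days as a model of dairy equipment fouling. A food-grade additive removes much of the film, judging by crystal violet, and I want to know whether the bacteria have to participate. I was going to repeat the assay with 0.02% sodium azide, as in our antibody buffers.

Find the silencing dose first, since that little azide could leave cells responding. Established *Salmonella* biofilms can need about 6% (w/v) for 2 hours, a figure unverified for your organism. Try 0.5–10% on your two-day films, recording light every 15 minutes. Keep the lowest dose that sustains background readings present throughout additive treatment. Check that azide alone leaves the film attached. Blocked removal that resumes after washout supports bacterial participation. Azide can be lethal, so weigh it in a fume hood and rinse before acidic staining steps.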